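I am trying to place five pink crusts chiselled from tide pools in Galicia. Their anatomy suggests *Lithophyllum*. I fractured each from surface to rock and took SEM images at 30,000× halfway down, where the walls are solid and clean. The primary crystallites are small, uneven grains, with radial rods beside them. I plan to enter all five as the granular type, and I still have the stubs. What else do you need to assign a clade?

Please hold those entries until you have looked lower down. Halfway through a crust you are in the perithallus, where primary crystallites can look like grains even when the specimen has well-formed rhomboids elsewhere.

Reload the stubs and follow each fracture to the hypothallus, the cells that grew against the rock. If the chisel destroyed it, look for a secondary hypothallus spreading over a buried conceptacle roof. Magnify the boundaries between its filaments and examine the outermost wall layer, ignoring the radial rods and the grainy lining of the lumen. Judge only crystallites that face you, since a plate seen on edge looks like a rod. Repeat this in several cells and write the tissue beside each score.

If you find thin, tightly packed rhomboids, these and your radial rods support Lithophylloideae, and your earlier images do not contradict them. This advice rests on limited qualitative observations, and other labs have had mixed results, so run a DNA-identified crust alongside yours to see whether the tissue difference holds.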